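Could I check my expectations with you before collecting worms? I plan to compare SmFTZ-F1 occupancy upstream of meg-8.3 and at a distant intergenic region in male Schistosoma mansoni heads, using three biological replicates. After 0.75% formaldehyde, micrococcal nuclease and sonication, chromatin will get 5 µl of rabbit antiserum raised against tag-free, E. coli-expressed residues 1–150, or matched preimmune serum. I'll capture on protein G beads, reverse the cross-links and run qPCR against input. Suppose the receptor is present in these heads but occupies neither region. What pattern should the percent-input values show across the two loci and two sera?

ChIP was worked out largely on yeast and cultured cells, where fixative reaches nuclei readily, the cells are alike, and the only antibody present is the one you add. Worm heads depart from this in a few ways, so it is worth asking whether any could create a difference between your loci.

Adult schistosomes carry host immunoglobulin on their surface and in their gut, and protein G can capture it. However, that antibody is not directed at either locus and is equally present with both sera. It would need to occupy much of the bead capacity or selectively bring down chromatin to matter, and neither is likely with washed heads and 5 µl of serum, which supplies very roughly 50 µg of rabbit IgG.

Heads are also a mixture of tissues. Open, heavily transcribed chromatin can be recovered nonspecifically, and meg-8.3 is strongly expressed in the oesophageal gland. But those cells supply a small minority of the nuclei, so their background would have to be many times higher to shift the total much. Normalising each amplicon to its own digested input also largely corrects for unequal nuclease sensitivity. The mixture is more likely to dilute real binding than to invent it.

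Finally, immunisation may raise total IgG or produce antibodies against E. coli contaminants. This could lift the antiserum background somewhat, but there is no evident reason for it to favour one locus, and your antigen has no tag to provoke additional cross-reactivity.

You should therefore expect four low, broadly similar percent-input values, perhaps roughly 0.01–0.1%, depending on washing. The antiserum may sit a little above preimmune serum, but by about the same factor at both sites. Its recovery at meg-8.3 divided by that at the intergenic region should be near one. Receptor bound elsewhere in the genome will not enrich either amplicon.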